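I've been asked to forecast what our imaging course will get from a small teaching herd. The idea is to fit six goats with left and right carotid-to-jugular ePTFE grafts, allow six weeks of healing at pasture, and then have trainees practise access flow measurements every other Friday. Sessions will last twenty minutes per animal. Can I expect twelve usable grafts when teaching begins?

Counting twelve assumes that each site lasts or fails by itself. Yet each pair shares the task of emptying one organ, and we would be tampering with both halves. When a route and its only substantial detour close down together, the damage falls on whatever lies behind them.

For these goats, that means the brain. ePTFE encourages narrowing near the venous anastomosis, and both jugulars can be affected in about four weeks. The resulting edema can require euthanasia. That would fall during the pasture period, before anyone had picked up a probe.

So I can't promise twelve. Provisionally losing a third of the animals would leave eight grafts, but that figure rests on thin evidence, and other labs' results point both ways. We would have to check it in a small first group followed past four weeks.

I'll recommend one graft per goat instead, with the other jugular preserved, and timetable for six grafts at most. This ought to protect drainage, though individual grafts may still fail. Weekly scans of both veins must start after surgery and run through the healing period. Bilateral narrowing goes promptly to the veterinarian, and the herd staff need to know that a dull, unsteady or head-pressing goat is an emergency.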